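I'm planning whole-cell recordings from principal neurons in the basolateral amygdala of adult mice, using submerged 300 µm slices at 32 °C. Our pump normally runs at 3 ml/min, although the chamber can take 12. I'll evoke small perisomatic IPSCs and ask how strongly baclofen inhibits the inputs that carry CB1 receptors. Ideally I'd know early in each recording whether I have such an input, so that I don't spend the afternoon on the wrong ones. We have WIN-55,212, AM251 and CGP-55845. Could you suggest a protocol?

Try identifying each input with a short WIN pulse and washing it out before baclofen. The customary order puts WIN last, on the assumption that it is irreversible, and you then learn what you have only at the end. In juvenile rat CA1 under fast perfusion, however, a 2-minute pulse of 1 µM lowers sensitive IPSCs by about 40%, and they recover after roughly 5 minutes of plain washing. Recovery isn't established for your tissue, so begin with a check.

1. Raise the flow to 10–12 ml/min and stay at 32 °C. Add 10 µM NBQX and 50 µM APV, and stimulate near the soma, just above threshold, every 10 seconds.
2. In pilot slices, record 5 minutes of baseline, give a 2-minute vehicle pulse, and then give 1 µM WIN for 2 minutes. Wash for 5–10 minutes and add AM251. Also apply AM251 to slices that have never seen WIN.
3. Proceed if only WIN produces a dip, the amplitude recovers, and AM251 adds no more than it does in the unexposed slices. If vehicle gives similar dips, average more sweeps and set your threshold above them. If suppression lingers, first try a longer wash.

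Once the rig passes, run each experiment in a fresh slice.

1. Record 5 minutes of baseline and apply 1 µM WIN for 2 minutes. Stop on time, even if the response is still falling.
2. Average the sweeps covering the dip, including failures, and compare them with baseline windows of equal length.
3. Wash without AM251 until the amplitude is stably back at baseline. Discard cells that never recover.
4. Apply 10 µM baclofen for 5 minutes, and compare minutes 3–5 with the recovered baseline.
5. Replace baclofen with 5 µM CGP-55845 for 5 minutes. Recovery distinguishes inhibition from rundown.

If washout keeps failing in the pilots, put WIN last. Otherwise, classify first and spend your recording time on the sensitive inputs.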